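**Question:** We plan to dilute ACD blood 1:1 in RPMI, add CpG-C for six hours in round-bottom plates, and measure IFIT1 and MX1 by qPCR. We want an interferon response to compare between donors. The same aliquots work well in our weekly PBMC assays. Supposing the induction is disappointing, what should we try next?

**Best answer:** Most people would suspect degraded stock, but your weekly assays vouch for those aliquots.

Look instead at the move from purified cells to a complete biological fluid. A ligand meets different surroundings there, and the receptor's reputation may no longer predict which genes respond. Here the expectation comes from PBMCs, while the oligonucleotide must act in blood. With only interferon genes on your panel, you could call a vigorously responding sample inert.

In six-hour ACD blood, CpG-C, like the oligonucleotide ORN-8L, can induce mainly IL-1/NF-κB genes with no evident interferon signature. The small molecules R837 and R848 do induce one. Plasma may interfere with oligonucleotides, but that is unproven, and laboratories' results are mixed, so test it.

Titrate CpG-C in blood and PBMCs from the same donors. Add R848 to show that the blood can make interferon, and recombinant IFN-α to show that it can respond. Measure IL1B, IL6 and NFKBIA too, scoring them separately against each donor's unstimulated well. If both controls work and CpG-C induces interferon genes only in PBMCs, suspect the matrix. Then switch to R837 or R848 if any TLR will do, or stay with PBMCs if you need TLR9.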